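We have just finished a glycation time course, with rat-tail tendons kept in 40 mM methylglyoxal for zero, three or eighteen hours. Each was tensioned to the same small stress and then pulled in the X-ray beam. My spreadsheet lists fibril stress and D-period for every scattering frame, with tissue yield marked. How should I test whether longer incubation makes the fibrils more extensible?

Start by plotting the period at pre-stress, D₀, against incubation time. Concentrated methylglyoxal can lower it by a nanometre or two, much of an untreated fibril's entire extension to yield. Strain calculated from each tendon's own D₀ would then rise even if all yielded at identical periods.

If your baselines differ, make absolute D at yield the primary outcome. Report Δextension = ΔD_yield − ΔD₀, each term treated minus control, with confidence intervals. Express stiffness in MPa/nm, using the maximum gradient of smoothed fibril stress versus D, and keep percentage strain secondary.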